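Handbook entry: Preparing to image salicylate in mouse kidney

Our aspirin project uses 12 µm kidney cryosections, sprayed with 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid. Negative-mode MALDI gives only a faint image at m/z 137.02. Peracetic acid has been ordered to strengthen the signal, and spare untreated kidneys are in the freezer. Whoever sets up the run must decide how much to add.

1. Dry equal 1 mM salicylate droplets on untreated sections in triplicate, because matrix crystallizes differently on glass.
2. Spray matrix containing 0, 2, 3.5, 5 or 7 mM peracetic acid. Wide steps can miss the gain near 5 mM, since 1 mM does little and 10 mM already suppresses signal.
3. Divide mean intensities by the additive-free mean to locate the peak, which is not precisely established.
4. Inspect the coated tissue under polarized light, because signal tracks small, uniform crystals.
5. Choose an even coating whose gain exceeds replicate scatter. Settle ties downward, as overshooting is costly.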